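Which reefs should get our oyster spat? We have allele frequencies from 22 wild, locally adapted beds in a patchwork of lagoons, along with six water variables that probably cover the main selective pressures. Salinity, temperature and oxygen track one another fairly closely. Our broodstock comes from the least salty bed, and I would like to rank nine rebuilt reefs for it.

Fit a separate latent factor mixed model for each standardized variable, then bind the six effect vectors into a matrix B with one row per SNP. Score each reef as dᵀBᵀBd/L, where d holds its identically scaled differences from the source and L counts SNPs. Lower geometric offsets suggest better establishment.

With only 22 beds, a joint model divides effects among correlated variables so noisily that plain environmental distance can beat it. Double-counting in separate fits tends to hurt less. That evidence is simulated, so check whether your ranking survives omitting each bed.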